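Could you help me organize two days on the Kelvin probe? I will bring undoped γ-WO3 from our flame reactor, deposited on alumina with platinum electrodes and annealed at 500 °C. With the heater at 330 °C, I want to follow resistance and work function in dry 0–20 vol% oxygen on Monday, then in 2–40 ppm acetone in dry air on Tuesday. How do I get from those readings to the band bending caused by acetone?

Use Monday to find out whether oxygen can calibrate your film, and expect that it can't. Flame-made, undoped γ-WO3 gives a non-monotonic resistance–work function curve over that oxygen range. Regressing it anyway yields band-bending values that depend on the points you happened to include.

Start at 20% oxygen, descend in steps to pure nitrogen, and climb back through the same levels. Move on only when both traces are flat. Keep the series as a calibration only if ln R against φ forms one straight line in both directions. If it turns around, draw no line.

Tuesday should be simpler, because acetone in dry air behaves log-linearly on this material. Keep the oxygen fraction identical at every dose and take your baselines in dry synthetic air. Once you have confirmed linearity and shifts comfortably larger than the noise, find the slope s of ln(R/R_air) against Δφ in eV. Then m = 1/(s × 0.052 eV).

A value somewhat over one is consistent with depletion control, though it may include proportional affinity or bulk effects. Without an oxygen line, report this apparent m in place of band-bending values.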